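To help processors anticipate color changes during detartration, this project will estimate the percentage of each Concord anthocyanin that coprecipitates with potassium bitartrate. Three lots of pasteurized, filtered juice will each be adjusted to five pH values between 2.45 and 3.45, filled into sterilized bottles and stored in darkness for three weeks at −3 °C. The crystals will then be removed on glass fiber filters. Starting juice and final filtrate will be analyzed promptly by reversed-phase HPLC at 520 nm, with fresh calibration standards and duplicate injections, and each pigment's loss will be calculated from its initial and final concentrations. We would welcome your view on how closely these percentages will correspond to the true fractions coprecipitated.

An anthocyanin molecule enters the bottle in juice whose enzymes and microbes have largely been inactivated. Adjusting the pH shifts it between colored and colorless forms, but the acidic HPLC eluent largely reverses this and breaks up copigment complexes. It then spends three weeks cold, dark and acidic, either remaining dissolved or attaching to a growing crystal.

Any destruction during that wait would be counted as coprecipitation. To rival the crystal losses, however, it would need rates more typical of warm storage. At −3 °C, a rough expectation is a few percent at most. During filtration the molecule briefly meets glass fiber, whose binding capacity is small relative to the pigment in Concord juice, and prompt analysis leaves little time for further change.

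The molecule could also be concentrated by ice, since −3 °C is slightly below the juice's likely freezing point. Such mild supercooling commonly persists, and any ice would be visible and could be just melted before cold filtration.

The percentages should therefore closely match the true fractions coprecipitated, probably within a few percentage points and with a slight upward bias. Only the smallest losses, especially for minor peaks, will be hard to distinguish from zero.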